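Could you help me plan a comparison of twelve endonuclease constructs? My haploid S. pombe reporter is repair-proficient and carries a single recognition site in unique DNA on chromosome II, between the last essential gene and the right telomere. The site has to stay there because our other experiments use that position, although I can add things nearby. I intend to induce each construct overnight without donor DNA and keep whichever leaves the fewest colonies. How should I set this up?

Insert a marker between the site and the telomere, and rank the constructs by how often it is lost. Colony numbers may barely change here. After cutting, the tip is discarded and degradation can travel some 20 kb inward to a repeat, which recombines to provide a new end in nearly every cell.

1. Induce without selecting for the marker, and include an inactive enzyme and uninduced cultures.
2. Recover colonies on nonselective, noninducing medium, then replica-plate to test for the marker.
3. Divide marker-negative colonies by total colonies, and subtract the uninduced fraction. Higher values suggest more cutting.
4. Confirm loss by PCR, since subtelomeric markers can be silenced.
5. Shorten or weaken induction if constructs tie near complete loss. A very good enzyme can cut most sites within an hour.

This ranking follows from the mechanism but still needs validation, and the healing evidence comes from one terminal locus. Check several constructs against early quantitative PCR across the site, normalized to an uncut locus. Also map a few survivors by PCR over tens of kilobases inward and sequence their junctions.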